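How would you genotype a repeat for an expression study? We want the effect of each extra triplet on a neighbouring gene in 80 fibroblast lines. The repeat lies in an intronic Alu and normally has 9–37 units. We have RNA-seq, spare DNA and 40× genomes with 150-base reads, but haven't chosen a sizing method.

Notice that the top of your range nearly fills a read. Anything that must be captured in one piece is captured less often as it grows, so errors gather at one end of the scale. For you, that means the lines most informative about the slope.

Sparse spanning reads, worsened by Alu flanks, are probably why ordinary short-read callers can be at odds with long-read amplicons in most carriers of longer normal alleles. HipSTR often omits the long allele, so you'd credit its expression effect to a short genotype.

Take SNP haplotypes from the genomes, but get lengths by deep long-read sequencing of amplicons from all 80 lines. Prime in unique flanking DNA and aim for some 3,000 nanopore reads across the repeat per line. Process them all with the same basecalling model. Extra reads won't cure systematic miscounting, so compare a subset with capillary sizes before quoting an effect per triplet.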